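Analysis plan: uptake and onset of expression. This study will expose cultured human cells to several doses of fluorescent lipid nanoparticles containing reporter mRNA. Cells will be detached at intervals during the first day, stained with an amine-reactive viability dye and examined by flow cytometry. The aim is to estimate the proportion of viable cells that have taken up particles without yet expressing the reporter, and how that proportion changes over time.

Particle-positive, reporter-negative events can come from intact cells or from damaged cells admitted to the live gate. In trypsinised HeLa given MC3 particles, a membrane-damaged, low-forward-scatter population appears within hours, with nearly normal uptake and practically no early GFP. Roughly half escapes labelling by eFluor 450. Our cells and dye might share this behaviour, which would inflate the proportion we intend to estimate.

At every dose and time, we will therefore compare scatter with untreated controls and back-gate the non-expressing, particle-positive "live" events. Split aliquots will receive either our amine dye or propidium iodide (PI) with Annexin V. For the latter, unfixed cells will spend 15–30 minutes in the dark at room temperature in 100 µL of binding buffer with 5 µg/mL PI and titrated Annexin V, then receive 400 µL of buffer and be acquired unwashed. Where colours overlap, parallel wells will receive unlabelled particles with non-fluorescent cargo.

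If no extra population appears and the stains agree, ordinary gating will stand. Otherwise, we will estimate onset in stain-negative, main-population cells and tabulate the damaged population separately.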